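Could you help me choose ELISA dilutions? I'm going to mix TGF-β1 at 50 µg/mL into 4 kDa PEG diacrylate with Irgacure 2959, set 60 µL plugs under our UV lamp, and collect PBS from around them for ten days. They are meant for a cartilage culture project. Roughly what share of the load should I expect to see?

Most people would estimate it from a trial with concentrated lysozyme, but that can release completely where your cytokine barely appears. Expect under 2%, probably in part from radical damage during curing.

Pilot TGF-β1 itself at 50 µg/mL, including undiluted samples and an activity assay. Check solutions exposed to light, initiator, both and neither, and follow a dilute spike through your handling. If the cure or gel is at fault, try soaking TGF-β1 into washed blank plugs. Compare both routes in one medium, and choose by active protein delivered.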